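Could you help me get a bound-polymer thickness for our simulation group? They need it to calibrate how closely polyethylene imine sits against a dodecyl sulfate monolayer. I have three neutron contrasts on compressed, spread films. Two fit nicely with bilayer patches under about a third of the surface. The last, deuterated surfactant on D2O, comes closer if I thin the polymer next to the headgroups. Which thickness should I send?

Send neither yet. Thinning that layer may be compensating for patches your third film lacks. Coverage like yours can become undetectable in that isotopic composition, however well the others agree.

First simulate that curve without the bilayer and the polymer below it, keeping the headgroup-bound polymer. Then refit with the monolayer, bound polymer and thicknesses common, but give each contrast its own two patch volume fractions, permitting zero. If this clearly beats tying everything, send its bound-polymer thickness. Otherwise, use the tied result. The cause is unproven, so check with repeat films.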